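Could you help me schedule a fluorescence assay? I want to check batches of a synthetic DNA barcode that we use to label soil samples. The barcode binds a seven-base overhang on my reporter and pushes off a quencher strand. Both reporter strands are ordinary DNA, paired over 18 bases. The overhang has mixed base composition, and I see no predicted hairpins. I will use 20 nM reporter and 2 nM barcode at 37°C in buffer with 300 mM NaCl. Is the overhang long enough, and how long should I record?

Your design should work as it stands. A longer overhang and a much longer wait would be needed if the barcode had to displace DNA from a peptide nucleic acid (PNA) strand. That reaction keeps gaining speed through ten toehold bases and even then only approaches 10⁵ M⁻¹s⁻¹, probably in part because strong PNA–DNA pairs must be broken. Both of your reporter strands are DNA, so the usual rules apply.

1. Keep the seven-base toehold. All-DNA displacement typically levels off near six bases, at roughly 10⁶ M⁻¹s⁻¹, so extending it should gain little.

2. Estimate the wait. With reporter concentration R in tenfold excess, the time to 90% signal is about 2.3/(kR). For k = 10⁶ M⁻¹s⁻¹ and R = 20 nM, that is 115 seconds, or about two minutes.

3. Warm the solutions to 37°C and record the reporter's baseline. Include a sample without barcode to reveal drift or leakage.

4. Add the barcode, mix quickly and note the delay before the first reading. Read every two to five seconds for about 15 minutes. This captures the early rise and leaves room for sequence and temperature to make the rate somewhat slower.

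5. Establish the endpoint independently. Anneal a matching mixture of reporter and barcode, then read it at 37°C. Your trace should finish near that level.

6. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)], where F₀ is the starting signal and A is the total rise. Calculate k = k_obs/R. You should expect k_obs to be on the order of 0.02 s⁻¹.

7. Repeat with 40 nM reporter. If k_obs doubles, the simple kinetic model is suitable.

Set the routine reading time from your measured rate. Waiting 4.6/k_obs gives 99% of the signal, which should take about four minutes at 20 nM.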